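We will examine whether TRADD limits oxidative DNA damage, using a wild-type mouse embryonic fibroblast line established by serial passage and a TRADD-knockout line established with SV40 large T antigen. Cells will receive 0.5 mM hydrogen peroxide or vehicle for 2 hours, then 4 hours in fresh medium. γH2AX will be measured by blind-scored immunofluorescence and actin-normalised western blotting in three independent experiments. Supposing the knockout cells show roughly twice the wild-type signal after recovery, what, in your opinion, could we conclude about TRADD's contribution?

Attributing a twofold difference to TRADD requires the lines to be otherwise comparable in how they generate and clear γH2AX. These lines also differ in how they were immortalised. SV40 large T antigen inactivates p53 and the Rb family, drives cells into S phase, and can itself provoke replication stress and damage signalling. Serially passaged fibroblasts have usually lost p53 or p19ARF function, but typically retain more Rb control and carry their own acquired changes.

This bears directly on the readout. Peroxide produces mainly base damage and single-strand breaks, which become strong γH2AX signals when replication forks meet them. A line with more cells in S phase and weaker arrest can therefore show more γH2AX after recovery from the same initial damage. Large T would need to account for only a twofold difference, which is well within its plausible effect and in the expected direction.

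Vehicle controls might seem to cancel this, but they remove only the baseline difference. Large T also changes the response to peroxide, so its effect survives subtraction or expression as fold change. Actin corrects for loading, and agreement between blotting and imaging confirms only that the signal differs. Three experiments repeat the same confounded comparison.

A second concern is that one recovery time cannot distinguish more initial damage from slower clearance. Either could produce a doubling, so samples at the end of exposure are needed to separate them.

The supportable conclusion is that this knockout line has more γH2AX after peroxide than this wild-type line, with TRADD's contribution undetermined. The most direct remedy is to restore TRADD at near-normal levels in the knockout line and compare it with an empty-vector control, using EdU to compare cells at the same cycle stage. Rescue, ideally confirmed in littermate lines that are primary or identically immortalised, would support a role for TRADD, and a comet assay would test whether DNA breaks themselves differ.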